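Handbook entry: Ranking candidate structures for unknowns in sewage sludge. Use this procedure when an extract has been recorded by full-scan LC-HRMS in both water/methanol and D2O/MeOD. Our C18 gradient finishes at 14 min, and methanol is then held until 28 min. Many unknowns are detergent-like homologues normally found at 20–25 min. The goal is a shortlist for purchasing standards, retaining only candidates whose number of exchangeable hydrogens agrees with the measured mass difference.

1. Search for each late unknown's deuterated partner from 12 min to beyond its normal time. Long-tailed surfactants with polar heads can leave the hold up to about 10 min earlier in D2O/MeOD, although some stay put.
2. Inspect sharp peaks at 14–17 min first, since shifted homologues bunch there.
3. Confirm partners by accurate mass and consistent homologue movement before rejecting candidates. Matching at unchanged retention can select an unrelated ion, whose false count eliminates the correct structure.
4. Check a late standard in both eluents, because evidence across columns is thin.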